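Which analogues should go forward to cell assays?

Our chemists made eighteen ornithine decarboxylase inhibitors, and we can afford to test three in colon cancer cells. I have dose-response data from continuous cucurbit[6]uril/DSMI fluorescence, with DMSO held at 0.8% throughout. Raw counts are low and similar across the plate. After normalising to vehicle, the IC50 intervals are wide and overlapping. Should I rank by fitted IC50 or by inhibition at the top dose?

Remeasure with no more than about 0.005% DMSO at detection before choosing any compounds. DMSO and DSMI compete for the same host, and the surviving share of fluorescence is roughly 1/(1 + DMSO%/0.056). At 0.8%, that is under a tenth. Your wells were dim whether or not the enzyme worked, so either ranking could mostly reflect noise. Holding the vehicle constant gave every well the same loss.

If the series dissolves in water, repeat the continuous assay from aqueous stocks. Otherwise, keep 0.8% in reporter-free reactions, dilute timed portions at least 160-fold into cucurbit[6]uril/DSMI, and read without delay. Treat 0.005% as provisional until a solvent titration shows nearly full brightness and putrescine response in your buffer.

Check sensitivity with matched standards, since 80 µM ornithine can supply only 0.5 µM putrescine after that dilution. Raising substrate will inflate the IC50 of competitive inhibitors. If product is too scarce, consider fluorogenic derivatisation with DAB, and verify its solvent tolerance yourself.

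Finally, test each analogue for reporter effects without enzyme, refit the curves, and use those IC50 values for your shortlist.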